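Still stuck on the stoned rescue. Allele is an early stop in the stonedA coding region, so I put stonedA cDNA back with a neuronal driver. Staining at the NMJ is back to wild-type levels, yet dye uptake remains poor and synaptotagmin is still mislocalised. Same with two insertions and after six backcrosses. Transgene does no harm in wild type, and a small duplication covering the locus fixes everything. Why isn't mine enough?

Your flies are most likely still missing stonedB. The stoned transcript is dicistronic, with stonedA and stonedB made as separate proteins from consecutive reading frames. An early stop in the first can knock down both, by destabilising the shared message or reducing translation of the second. Your cDNA replaces only stonedA, while the duplication supplies both. The phenotype fits too, because stonedB is the stonin 2 homologue that binds synaptotagmin and helps retrieve it during endocytosis.

The quickest check is to stain for stonedB at the NMJ in wild type, the mutant, your stonedA rescue and the duplication rescue. I'd expect it to be low or absent in the middle two. Without an antibody, RT-qPCR within the stonedB region will reveal loss of the endogenous message, although a normal level wouldn't exclude a translation defect.

The decisive experiment is to use the same driver to express stonedB alone and together with stonedA, alongside your existing rescue. Give stonedB its own UAS construct so that its translation doesn't depend on the upstream frame. It may well be sufficient alone, which would tell you these defects mainly reflect stonedB loss despite the position of the stop. Add a neutral UAS transgene to the single rescues to balance GAL4 demand, and score dye uptake and synaptotagmin with the duplication as your positive control. Since stoned is on the X, autosomal drivers and insertions make it easy to score mutant sons, whereas elav-GAL4 C155 has to be recombined onto the mutant chromosome.

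If both proteins are back at the synapse and rescue is still poor, look at level and timing with an earlier driver or a different temperature, then fall back on a genomic construct covering the whole locus. Only if that fails would I chase a tightly linked second hit covered by the duplication. More stonedA insertions or backcrosses are unlikely to help, and for now I wouldn't describe the allele as specific to stonedA.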